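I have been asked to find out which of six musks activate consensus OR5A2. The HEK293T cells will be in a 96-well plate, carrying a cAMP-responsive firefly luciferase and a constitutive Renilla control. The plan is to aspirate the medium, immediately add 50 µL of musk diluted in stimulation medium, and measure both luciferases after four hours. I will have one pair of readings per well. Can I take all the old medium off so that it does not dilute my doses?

Taking medium off makes me think of live vapor assays. When HEK293T cells report odorant vapor through GloSensor, leaving them under 20 µL instead of 50 µL sacrifices roughly two thirds of the peak. But those cells stay under a shallow layer while they respond. Mine get 50 µL straight back, with the musk already dissolved in it, and spend all four hours at full volume. Ordinary aspiration is right here, and it keeps leftover medium from diluting the doses.

My order of work will be this.

1. I will prepare all the musk dilutions before touching the cells, with the same solvent concentration throughout. I will also make a solvent-only solution.
2. I will assign replicate wells to each dose, along with solvent controls. Cells carrying empty vector in place of the receptor will get the same treatments, so that I can recognize responses that do not depend on OR5A2.
3. I will aspirate one column at a time, keeping the tips against the wall because these cells detach easily. Each well gets its 50 µL of musk or solvent solution before I move on.
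4. I will cover the plate and incubate it for four hours at 37 °C.
5. I will lyse the cells and read firefly and then Renilla luminescence, following the kit instructions.
6. I will divide firefly by Renilla for each well. Dividing that ratio by the mean ratio of the solvent wells with the same construct gives the fold induction.
7. I will plot fold induction against concentration, counting a musk as an activator when it gives a dose-dependent rise that the empty-vector cells lack.

The plan needs no change. I will remove the old medium completely and refill at once.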